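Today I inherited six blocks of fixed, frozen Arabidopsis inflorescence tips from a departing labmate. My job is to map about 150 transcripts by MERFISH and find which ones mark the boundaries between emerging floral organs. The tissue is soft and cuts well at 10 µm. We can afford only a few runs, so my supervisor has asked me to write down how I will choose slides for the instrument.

What would actually stop a transcript being read? Background fluorescence would, whereas a visible outline may just be cell walls surviving digestion. If I demanded transparent sections, I could throw away all six blocks' worth of good material.

My rule will be finished digestion, lowered autofluorescence and nuclei that stand out, however visible the tips remain.

To establish "lowered", I must save 10× DAPI-channel images at identical settings on either side of a 3–8 hour photobleach in 70% ethanol, before adding probes. "Finished" means one day at 47 °C in clearing buffer containing proteinase K, following hybridization and gel embedding. Slides then spend one to four days in that buffer without enzyme at 37 °C. On imaging day I look a third time, bleach 3 more hours if they still glow strongly, and only then apply and check DAPI and PolyT.

The schedule comes from limited experience with wheat, and green sepals could behave differently. I will pilot one slide and see whether known floral markers land in the right whorls.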